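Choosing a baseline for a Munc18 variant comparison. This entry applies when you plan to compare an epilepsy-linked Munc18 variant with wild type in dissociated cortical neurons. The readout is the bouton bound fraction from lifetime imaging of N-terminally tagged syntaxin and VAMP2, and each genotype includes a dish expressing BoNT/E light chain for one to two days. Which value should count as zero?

Use donor-only boutons, prepared for each genotype and fitted with the same settings as your other samples. Subtract their bound fraction from every reading. BoNT/E empties the shafts of FRET, but cortical boutons stay roughly 12–16% bound. Using them as the blank removes nearly half the normal signal and could hide an effect of the variant. Call what survives toxin-resistant FRET, as it establishes neither release readiness nor binary complexes. Compare variant with wild type at matched acceptor expression, once for total binding and once for this remainder.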